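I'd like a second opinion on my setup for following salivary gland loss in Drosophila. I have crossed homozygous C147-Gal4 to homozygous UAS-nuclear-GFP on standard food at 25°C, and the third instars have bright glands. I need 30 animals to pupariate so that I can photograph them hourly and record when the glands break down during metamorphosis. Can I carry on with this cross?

Rejecting C147 because the animals must survive gland loss would confuse natural breakdown with genetic ablation. Trouble arises when this driver expresses a killer such as hid. The larvae then die, probably because vital tissues express it too, and unshocked GawB-derived hsp70-Gal4 becomes the better choice. Your only UAS transgene is nuclear GFP. Nothing in your cross is being told to die prematurely, so carry on with your present driver and food.

Collect white prepupae and call that time zero. Take a few more than 30 to cover handling losses and poor orientation. Arrange them in a humid chamber at 25°C, identify the paired glands by their position and very large nuclei, and photograph them hourly at fixed, low illumination.

Decide beforehand what counts as breakdown, such as loss of the orderly arrangement of nuclei. GFP can linger in debris, so dissect a few matched animals to check your scoring. Keep some unimaged siblings alongside to confirm that the light is not slowing development, then report breakdown times in hours after puparium formation.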